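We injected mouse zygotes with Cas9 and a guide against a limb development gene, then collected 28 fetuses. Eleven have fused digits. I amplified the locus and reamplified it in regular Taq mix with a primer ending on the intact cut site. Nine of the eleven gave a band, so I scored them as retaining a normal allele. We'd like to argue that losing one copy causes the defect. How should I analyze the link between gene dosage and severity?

Your dosage argument depends on those nine bands representing normal alleles. At 1.5 mM MgCl₂, Taq can also amplify alleles missing just one to three bases, so these fetuses could have both copies disrupted.

Take wild-type DNA and sequenced mutants, including a one-base indel, and test annealing temperature and magnesium side by side. Hotter annealing has a mixed record across labs, so verify what works at your locus. For the titration, use magnesium-free buffer, 200 µM dNTPs and 1 ng first-round product per 25 µl. Cover 0.75–1.0 mM MgCl₂ in 0.05 mM steps, plus 1.2 and 1.5 mM, for 40–45 cycles. Coarser steps can miss the window.

Adopt a condition that gives wild-type bands in three repeats and no mutant bands. Confirm with mixtures that it detects around 1% wild type, then regenotype all 28 fetuses.

Sequence before comparing severity. Negatives may carry functional in-frame alleles, while positives may be mosaics or carry indels outside the five bases before the PAM. Confirm any remaining one-copy effect in bred heterozygotes.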